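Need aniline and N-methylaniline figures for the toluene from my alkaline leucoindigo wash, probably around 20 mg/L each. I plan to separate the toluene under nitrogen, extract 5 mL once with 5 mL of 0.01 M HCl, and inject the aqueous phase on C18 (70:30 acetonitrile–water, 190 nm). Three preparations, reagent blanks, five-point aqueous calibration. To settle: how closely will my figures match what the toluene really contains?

The extraction works by protonation. The neutral amines prefer toluene, but their cations stay almost entirely in water. With pKa values of about 4.6 for anilinium and 4.85 for N-methylanilinium, pH 2 gives roughly 400 and 700 cations per neutral molecule in the aqueous phase.

Could one extraction still leave much behind? That would require either exhausted acid or a preference for toluene comparable to those ratios. The two amines total about 2 µmol against 50 µmol of HCl, so a cleanly separated toluene layer will barely shift the pH. Rough toluene–water partition coefficients for the neutral forms are 10 for aniline and 50–100 for N-methylaniline. With equal volumes, that puts about 97–98% of the aniline and around 90% of the N-methylaniline in the acid. A second extraction would add little.

The equal volumes also mean that the aqueous concentration reads directly as the concentration in toluene, with no dilution factor. The small amount of toluene dissolved in the extract will elute after both amines on C18, so each run should last long enough to clear it.

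The figures should therefore match well, with a slight low bias. For a true 20 mg/L of each, expect roughly 19–20 mg/L aniline and 18–19 mg/L N-methylaniline, with a few percent of scatter between preparations. One well-shaken extraction with aqueous calibration is adequate for characterising this wash.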